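Feed the same brain scan twice to the denoiser ICA-AROMA, and it can remove different components, because its search starts at random. The difference can reverse a ranking of cleaning pipelines. Resampling participants from one run misses this variation, so analysts should repeat everything with about ten seeds.

We remind all our computing users that precision measured inside one run leaves out whatever that run held constant.

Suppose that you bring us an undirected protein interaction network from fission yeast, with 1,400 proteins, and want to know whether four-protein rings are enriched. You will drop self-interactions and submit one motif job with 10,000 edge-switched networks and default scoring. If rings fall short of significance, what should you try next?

Your job corresponds to one pass of the denoiser, and its networks to the resamples within it. Each is made from the previous network, so all may reflect one limited excursion. This usually overstates significance, but the random mean can also land too high and conceal a real excess. Abandoning the rings would be premature, as would accepting the first rerun that favours them.

In directed biological networks, runs of this size can give very different significance. For undirected ones it is a suspicion, which we ask you to check with at least four differently seeded chains. Compare their histograms, means and standard deviations. Here the remedy goes beyond the imaging one, since disagreement signals inadequate sampling: increase the switches before and between samples, and call the result unresolved if the chains still differ.

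Then look up the default score. Many programs use concentration, the rings' fraction of all connected four-protein subgraphs, which can be low even when their count is high. Keep the statistic that your original question implies as primary, and report both, with their ranges across chains.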